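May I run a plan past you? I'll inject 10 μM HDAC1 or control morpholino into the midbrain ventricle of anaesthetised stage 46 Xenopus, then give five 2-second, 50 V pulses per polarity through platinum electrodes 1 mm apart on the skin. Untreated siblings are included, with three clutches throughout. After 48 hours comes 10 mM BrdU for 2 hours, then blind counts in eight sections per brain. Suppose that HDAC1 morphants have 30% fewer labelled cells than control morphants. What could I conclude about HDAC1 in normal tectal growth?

Let's follow a tectal progenitor. Morpholino arrives at its ventricular surface, and then we apply 50 V across 1 mm, nominally 500 V/cm, for two seconds at a time, ten times over. Electroporation at that field normally uses pulses lasting milliseconds to tens of milliseconds. With a rough effective conductivity of 0.1 S/m, heating would start at about 60 °C per second. Skin resistance, cooling and electrode bubbles would reduce that, but even a tenth of it is severe for a tadpole, and electrolysis adds local pH extremes. If the pulses are delivered as written, we should expect extensive injury and probably many deaths.

Our progenitor, if it survives, spends the next 48 hours among dying neighbours. It may arrest, or it may divide to repair the damage, since the tadpole tectum responds to injury with proliferation. The BrdU then samples that state. Control morphants receive the same pulses, so shared damage alone would not explain the 30% gap. However, HDAC1 knockdown could produce that gap by impairing survival or repair, even if it mattered little in an undisturbed brain.

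The animal is also exhausting its yolk, and tectal progenitors become quiescent without food. Consistent feeding normally handles this, but injured tadpoles may eat poorly. That also means we cannot take similar BrdU counts in control morphants and untreated siblings as sufficient reassurance, because cell loss, quiescence and repair can offset each other.

As written, we could conclude that the HDAC1 morpholino reduces S-phase cell numbers in a probably injured tectum, which would not establish its role in normal growth. First check whether two seconds is really the interval between pulses. Then use millisecond pulses and confirm that control morphants match untreated siblings in histology, cell death and BrdU labelling. If the 30% reduction persists, with verified knockdown and rescue, we could conclude that HDAC1 supports normal tectal progenitor proliferation.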